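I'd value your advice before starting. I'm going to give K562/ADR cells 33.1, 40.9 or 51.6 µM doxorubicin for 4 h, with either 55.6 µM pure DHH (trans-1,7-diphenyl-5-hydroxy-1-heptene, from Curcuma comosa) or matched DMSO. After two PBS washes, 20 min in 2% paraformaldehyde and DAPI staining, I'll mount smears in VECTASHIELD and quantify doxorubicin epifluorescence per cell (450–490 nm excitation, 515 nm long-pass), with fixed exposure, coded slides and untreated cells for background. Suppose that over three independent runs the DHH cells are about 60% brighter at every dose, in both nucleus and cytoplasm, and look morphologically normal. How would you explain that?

The first thing I'd ask is whether the extra light really comes from doxorubicin. Your long-pass filter collects broadly, untreated cells wouldn't correct for fluorescence from DHH, and a Curcuma compound brings curcumin to mind, which does fluoresce under blue light. But curcumin has conjugation running across the whole molecule. DHH has just one styrene unit and a separate phenyl ring, with a saturated, hydroxyl-bearing chain between them. It should absorb in the ultraviolet, around 250 nm, and essentially not at all at 450–490 nm. It is pure, so there are no plant pigments coming along with it, and DMSO is both nonfluorescent here and matched. The pattern fits too, since a fluorescent additive at one concentration would add a fixed amount of light, whereas you would have the same proportional rise at each dose.

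So the signal is doxorubicin. Could it simply have moved? Its fluorescence is quenched when it intercalates into DNA, so a shift out of the nucleus can brighten a cell. But both compartments get brighter, which points to more drug overall, although 60% more light needn't mean exactly 60% more molecules. Washing, fixation and exposure are the same in both arms, and normal morphology makes gross membrane damage unlikely.

That leaves the question of why the cells hold more. K562/ADR cells overexpress P-glycoprotein, which pumps doxorubicin out, and a lipophilic aromatic compound at about 56 µM could well interfere with that pump. Four hours favours an effect on transport over a substantial fall in pump abundance. Accumulation alone doesn't separate reduced efflux from increased entry, so naming the mechanism firmly would take an efflux measurement.

My explanation would be that DHH increases doxorubicin accumulation in these resistant cells, including in the nucleus where the drug acts, most likely by reducing P-glycoprotein-mediated efflux.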